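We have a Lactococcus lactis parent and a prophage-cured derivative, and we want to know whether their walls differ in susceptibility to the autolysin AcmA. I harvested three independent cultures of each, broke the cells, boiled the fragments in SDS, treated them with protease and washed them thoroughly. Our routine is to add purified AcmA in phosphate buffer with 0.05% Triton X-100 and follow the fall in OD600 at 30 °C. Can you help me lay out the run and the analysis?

Go ahead with your routine assay at 30 °C, including the Triton. Detergent is a concern when comparing autolysis of intact cells, where it can erase a membrane-dependent strain difference. Because those cells may barely lyse in plain buffer at 30 °C, one then crosses detergent with temperature and pays particular attention to detergent-free 37 °C. Your fragments have been boiled in SDS and washed, so they have no functioning membrane for Triton to disturb. You also control the reaction speed through the enzyme dose, so the extra conditions are unnecessary.

1. Suspend each of the six wall preparations in the same batch of assay buffer at an OD600 of about 0.7, dispersing any clumps.
2. Try a few AcmA dilutions on spare parental material. Choose a dose that gives a steady decline over several readings.
3. Dispense all preparations on one plate, interspersing the strains. Include buffer blanks and a no-enzyme well for each preparation to reveal settling or drift.
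4. Bring the plate to 30 °C, add the same amount of enzyme to every reaction well, and take the starting reading immediately.
5. Shake and read every 15 minutes, or more often if your dilution test showed a rapid fall.
6. Subtract the blanks and calculate percentage turbidity loss as 100 × (1 − ODt/OD0), where OD0 is the starting value. Take the slope of the early, roughly linear portion and subtract the corresponding no-enzyme slope.
7. Average any duplicate wells, then compare the strains against the variation among their independent preparations. Repeat the digestion on another day.

A reproducible gap would indicate that the isolated walls differ in susceptibility to AcmA, although you would need to restore the prophage to exclude other mutations acquired during curing. If both digest well at similar rates, report that you detected no difference in wall susceptibility under these conditions.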